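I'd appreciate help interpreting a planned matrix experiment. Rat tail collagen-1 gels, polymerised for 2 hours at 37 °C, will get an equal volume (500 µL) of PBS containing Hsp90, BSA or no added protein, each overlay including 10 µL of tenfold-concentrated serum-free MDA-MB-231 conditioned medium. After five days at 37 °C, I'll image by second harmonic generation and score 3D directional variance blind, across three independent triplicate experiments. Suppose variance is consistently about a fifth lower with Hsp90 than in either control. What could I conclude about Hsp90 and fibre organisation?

Directional variance falls as fibres become more parallel, so the question is whether anything besides Hsp90 could produce a consistent fall of a fifth.

The conditioned medium is one candidate, since it contains secreted proteases, crosslinking enzymes and some Hsp90 of its own. However, 10 µL of tenfold concentrate in 500 µL is only about a fifth of its original strength, and roughly a tenth after equilibration with the gel. More decisively, every arm receives the same amount. Any alignment it causes alone is already in both controls and cannot explain the difference. It could still supply a partner that Hsp90 needs, which limits the mechanistic claim.

The imaging method also deserves a check. Orientation analysis relies on fibres that are bright and distinct enough to assign a direction, as tissue collagen bundles usually are. Gels set at 37 °C have finer fibrils, and poor axial resolution or laser polarisation can bias their apparent orientation. Nevertheless, rat tail collagen forms a fibrillar network that is routinely imaged by second harmonic generation, and these gels all polymerise before treatment. With matched depth and settings, the optical bias is shared. To imitate this result, Hsp90 would have to change fibre visibility substantially, which should be apparent in the raw intensities and would itself suggest altered collagen structure.

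The supported conclusion is therefore that adding Hsp90 makes fibres in preformed, cell-free collagen gels more aligned than in controls, in the presence of dilute conditioned medium. The BSA comparison argues against a general effect of added protein. The result does not establish whether Hsp90 acts directly on collagen or through a secreted partner, whether its ATPase activity is needed, or whether the same happens in tumours. Repeating the comparison without conditioned medium would test whether the supplement is required.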